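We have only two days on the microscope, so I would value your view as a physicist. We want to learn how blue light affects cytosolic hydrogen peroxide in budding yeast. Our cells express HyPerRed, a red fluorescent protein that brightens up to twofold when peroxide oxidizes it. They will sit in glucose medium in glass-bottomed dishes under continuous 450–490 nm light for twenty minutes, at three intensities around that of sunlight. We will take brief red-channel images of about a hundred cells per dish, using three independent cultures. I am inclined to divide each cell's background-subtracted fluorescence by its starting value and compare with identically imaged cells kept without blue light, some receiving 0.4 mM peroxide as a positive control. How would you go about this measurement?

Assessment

Blue photons entering your dish can be absorbed by the medium, the cells or the sensor itself. Sunlight delivers roughly 6 mW per square centimetre in your band, or about 7 joules per square centimetre over twenty minutes. Even complete absorption would warm a centimetre of water by under two degrees, and your sample absorbs only a small fraction, so heating is negligible.

Any riboflavin in the medium can generate peroxide under blue light, and some would enter the cells. That would still be a real rise in cytosolic peroxide, so it limits your conclusion to this medium without invalidating the measurement.

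Absorption by the sensor is more troubling. HyPerRed is built on circularly permuted mApple, and sensors of that family can brighten reversibly under blue light without any change in their analyte. With a maximum response of twofold, a 20 percent optical brightening would mimic a fifth of full oxidation, and it would grow with intensity just as you expect peroxide to. Dividing by the starting value cannot remove it, and neither of your controls would reveal it, because neither sees blue light. Bleaching or cytosolic acidification could also dim this pH-sensitive protein and hide a real rise. You therefore need a comparison that shares the chromophore and the illumination but cannot respond to peroxide.

I think direct photoswitching is a substantial risk, although I cannot predict its size at these modest intensities. I would keep your design and add cells expressing the peroxide-insensitive C199S version of HyPerRed at every intensity, counting only the response beyond theirs as peroxide. I would also spend the first morning illuminating your existing cells after saturating the sensor with peroxide, imaging rapidly as the light goes on and off, since any further brightening cannot be sensor oxidation. If the mutant cannot be ready in time, that test can expose the artefact but cannot exclude it in the reduced sensor, so any apparent rise would remain provisional.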